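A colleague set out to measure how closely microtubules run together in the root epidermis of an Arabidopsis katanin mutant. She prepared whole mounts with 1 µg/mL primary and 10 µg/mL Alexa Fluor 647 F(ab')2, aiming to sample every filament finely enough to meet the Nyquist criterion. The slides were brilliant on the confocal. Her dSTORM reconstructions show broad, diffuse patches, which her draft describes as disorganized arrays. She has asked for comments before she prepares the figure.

The patches cannot yet be read as a phenotype, because this much secondary can erase even normal arrays from a root reconstruction. Dense sampling helps only if molecules can be localized individually. Since the wall forces illumination beyond the TIRF zone, dye above and below focus adds to the tissue's own glow, while dyes within a bundle emit simultaneously. Confocal brightness tests for neither problem.

The essential revision is to repeat the staining with roughly 100 to 250 times less secondary, beginning with wild type.

She should fix the roots, digest the walls gently, and quench for 20 minutes in 1 mg/mL sodium borohydride. The primary can stay as it is. Separate groups should receive 0.02, 0.04, 0.1 and 0.4 µg/mL secondary for three hours at 37°C, followed by washing and postfixation. The likely optimum is 0.04-0.1 µg/mL, although labs do not all agree, and her own series must settle it.

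Each group needs 20,000-30,000 frames at around 20 Hz, with illumination slightly below the critical angle and beads as drift markers. Blinks should last two or three frames.

She should then compute σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), using the point spread function's standard deviation s, pixel size a, photons per event N, and background noise b in photons per pixel. Omitting the last term would flatter the haziest slides. The right condition has the lowest σ among those with continuous filaments. Lingering haze argues for less antibody, whereas sparse blinks along fragmented filaments point to underlabeling or damage.

For validation, about 30 isolated, point-like clusters should be aligned, and their full width at half maximum should be close to 2.35σ. In a good preparation, filaments about 70 nm apart are separable.

I would keep the whole mounts. Freeze shattering can sharpen images, but it can also break the network she wants to describe.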